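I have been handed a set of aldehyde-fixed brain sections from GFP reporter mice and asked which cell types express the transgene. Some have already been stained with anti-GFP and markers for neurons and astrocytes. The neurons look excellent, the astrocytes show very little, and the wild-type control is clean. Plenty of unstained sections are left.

I cannot call those astrocytes negative yet. Fixation may hide their GFP from the antibody while neurons still shine, and a clean control cannot reveal missed cells. Before blocking, I'll heat spare sections in 0.1 M Tris (pH 8.0) plus 50 mM glycine for 15 minutes at 80°C. I'll stain and image them alongside unheated neighbors, with wild-type tissue treated both ways. The evidence for this is slim, so my own counts will decide. If a larger share of marker-positive astrocytes shows GFP and wild-type stays blank, I'll heat throughout.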